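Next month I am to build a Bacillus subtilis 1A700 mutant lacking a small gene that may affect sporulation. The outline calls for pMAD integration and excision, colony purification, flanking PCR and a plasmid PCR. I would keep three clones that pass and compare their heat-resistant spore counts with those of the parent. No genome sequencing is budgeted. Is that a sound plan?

It needs one addition. Three clones give me replication, but all three would have passed tests with the same blind spot. Neither PCR asks whether the gene survives away from its locus, and this procedure can leave such a copy in naturally competent 1A700. The evidence is scant, and I don't know the reason or the odds. An expressed copy could nevertheless hide a sporulation defect.

The simplest first attempt is a third PCR whose primers both bind DNA that I mean to delete. I'll check that they don't match paralogs. For an empty lane to count, the parent must give a band, the blank must be clean, and that clone's DNA must support amplification of some unrelated locus.

Any clone with an internal band gets another streak and a new DNA prep, then goes in the waste if the band returns. If that happens to every candidate, I'll sequence the amplicon and then ask for genome sequencing. I'll add the primers to the order and count spores only from clones that clear all three tests.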